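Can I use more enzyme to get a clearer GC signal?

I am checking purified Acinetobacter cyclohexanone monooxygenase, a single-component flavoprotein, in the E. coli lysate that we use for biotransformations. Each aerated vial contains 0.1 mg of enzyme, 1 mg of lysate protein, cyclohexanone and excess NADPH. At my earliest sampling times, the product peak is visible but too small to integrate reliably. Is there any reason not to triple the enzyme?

Go ahead and triple it. Extra oxygenase can lower the total rate when it depends on a limited supply of separate partner proteins from the lysate, probably because it ties them up. Your enzyme is a single component that takes electrons directly from NADPH, so it has no such partners to run short of.

Expect roughly three times the initial rate while oxygen, substrate and NADPH remain plentiful. Subtract a lysate-only blank, fit the early linear part of the time course, and divide by enzyme mass as usual.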